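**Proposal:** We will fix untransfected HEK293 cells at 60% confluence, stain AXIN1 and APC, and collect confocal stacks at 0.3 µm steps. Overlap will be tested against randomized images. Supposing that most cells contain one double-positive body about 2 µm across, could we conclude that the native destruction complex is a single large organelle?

**Review:** The argument equates untransfected with unperturbed, yet this line permanently makes a foreign protein. Such a resident can herd a cell's own proteins together, and their overlap will beat any randomization test because it is real.

Here the resident is adenoviral E1B-55k, which can draw AXIN1, APC, DVL2 and tankyrase into one perinuclear aggregate of 1–4 µm. Your supposed organelle fits that description, so you could overestimate complex size while missing many dispersed complexes.

Reports vary between laboratories, and neither size nor position identifies the aggregate. Please co-stain E1B-55k and score associated bodies, other foci and diffuse signal separately in at least 100 cells per condition. Add two independent siRNAs and a control, verifying depletion by immunoblot at about 72 hours. Bodies that depend on E1B-55k should become much rarer. Reserve the word "native" for structures also found in a line without it.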